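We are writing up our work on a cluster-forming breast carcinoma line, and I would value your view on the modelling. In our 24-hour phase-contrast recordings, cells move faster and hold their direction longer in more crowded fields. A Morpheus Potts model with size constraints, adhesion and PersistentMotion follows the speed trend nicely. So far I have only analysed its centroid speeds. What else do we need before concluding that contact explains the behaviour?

Your conclusion depends first on whether the simulated cells stay intact. With these ingredients they can shed pieces and travel through their neighbours, so centroids may report a convincing speed-up for an unphysical reason.

Watch dense runs coloured by identity, tally connected components per cell across the periodic boundaries, and chart fragmentation against density. Most importantly, regenerate the complete speed curve with ConnectivityConstraint as the sole edit. Be prepared for it to slope downwards. Verify that solitary cells still migrate properly, recalibrate if they don't, and vary propulsion and contact energies, as the extent of this problem is unsettled. An increase that needs broken cells cannot support your claim.

Next, test persistence at your observed densities. Discard equilibration and take unit movement directions e over roughly 50 Monte Carlo steps. Calculate C(τ) = ⟨e(t)·e(t+τ)⟩, fit φ·exp(−τ/τp) without lag zero, and inspect the fit. The persistence time τp should rise as it does in your recordings.

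If intact cells fail, consider pseudopods that pull and adhere at their tips, provided your images support them. Even a successful model shows only that contact is sufficient. Ruling out secreted signals takes experiments.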